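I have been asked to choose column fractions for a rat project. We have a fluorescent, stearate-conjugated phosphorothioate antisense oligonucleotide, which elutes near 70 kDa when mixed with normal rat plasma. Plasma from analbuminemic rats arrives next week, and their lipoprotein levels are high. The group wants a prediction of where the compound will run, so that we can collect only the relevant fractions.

My first thought is to collect the lipoproteins, but that assumes albumin is the only carrier near 70 kDa. The phosphorothioate backbone binds proteins too. Histidine-rich glycoprotein (HRG) is about albumin's size and can bind at low-nanomolar concentrations without any lipid tail, so it could keep the peak in place.

I need Kd values for rat albumin, HRG, transferrin, HDL and LDL. I will get them by fluorescence polarization with 2 nM probe, with and without stearate. For each carrier I will calculate w = C/Kd, where C is its molar binding-site concentration in the mutant plasma. That accounts for both the extra lipoprotein and any increase in other proteins. Each share at trace probe levels is about w/(1 + Σw), and I will add the shares within each elution window.

Evidence for HRG as the carrier is thin, and rats may differ from mice, so I will collect the whole profile, with free probe and unconjugated controls. If the 70 kDa peak survives, selective depletion and add-back will test who owns it.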